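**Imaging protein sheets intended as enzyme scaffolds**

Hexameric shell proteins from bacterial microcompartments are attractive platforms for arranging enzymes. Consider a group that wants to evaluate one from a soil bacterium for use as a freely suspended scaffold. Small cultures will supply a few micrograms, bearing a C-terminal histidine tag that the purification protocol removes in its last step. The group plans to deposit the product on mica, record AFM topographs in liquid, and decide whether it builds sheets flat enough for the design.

The detail that catches a specialist's eye is that the last purification step discards a possible anchor for negatively charged mica. In Synechocystis CcmK1, a cationic C-terminal tag allows small amounts of protein to form dished mosaics. The cleaved protein assembles only with magnesium and roughly eightfold more material, and its sheets are flat. Adhesion may press a curved sheet down, or the tag may help curve a flat one. The cause is unsettled.

For the soil protein, this is a possibility to test. A tag does not always bring curvature, as tagged CcmK2 forms essentially flat sheets.

First, withhold most of the preparation from cleavage and confirm that it is soluble and intact. An N-terminal tag makes CcmK1 insoluble, and C-terminally tagged CcmK4 is proteolyzed and fails to assemble. Move or omit a tag that behaves this way.

Second, borrow the CcmK1 conditions as a starting point. Apply 50–100 ng in 2 μL of 10 mM phosphate or MES with 300 mM NaCl at pH 6.5, leaving out magnesium. Allow 15–30 minutes for adsorption. Avoid glutaraldehyde and draw cross-sections from single scans, since with CcmK1 fixation reduces coverage and patches change from scan to scan. Do not infer tethering from layer height alone.

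Third, before judging flatness, image tagged and cleaved protein in one of those buffers at 60 and 500 ng, each with and without 5 mM magnesium chloride. If both assemble in matching conditions and only tagged sheets curve, the tag influences shape, and both belong in the report. If added magnesium or protein flattens the tagged sheets, describe shape as dependent on conditions, even when the two forms end up alike. If both assemble and shape stays the same throughout, either is suitable for imaging.

This comparison reveals neither why shapes differ nor what a suspended sheet looks like. The group should therefore start its AFM work with tagged protein, and choose the scaffold after examining untagged assemblies away from mica, for example by cryo-EM.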